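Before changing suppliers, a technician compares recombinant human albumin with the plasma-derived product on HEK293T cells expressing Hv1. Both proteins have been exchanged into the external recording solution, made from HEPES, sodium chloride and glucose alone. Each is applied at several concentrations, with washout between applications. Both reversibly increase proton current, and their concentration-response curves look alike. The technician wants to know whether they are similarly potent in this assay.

Question 1. When could two Hv1 activators look alike despite differing in potency?

Answer. This can happen in external EGTA or EDTA, which shifts activation by around −40 mV in these cells and can hide both responses.

Question 2. Does that concern apply here?

Answer. It does not, because neither the recording solution nor the exchanged proteins bring either chelator to the cells.

Question 3. How should the comparison proceed?

Answer. Normalize currents to each cell's baseline, fit both curves, and compare EC50 values and maximal responses with their confidence intervals, as usual.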